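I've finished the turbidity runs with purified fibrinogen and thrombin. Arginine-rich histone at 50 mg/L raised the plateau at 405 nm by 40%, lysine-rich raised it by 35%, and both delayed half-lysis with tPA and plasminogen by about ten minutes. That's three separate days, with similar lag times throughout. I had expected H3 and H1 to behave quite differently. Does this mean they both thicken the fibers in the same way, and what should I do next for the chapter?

Not necessarily. The effect looks reproducible, but you probably haven't compared H3 with H1. Lysine-rich histone is mostly H1, whereas arginine-rich histone is likely to be mostly H4, H2A and H2B, with little H3, because core histones co-purify. Lots may differ, so check both by LC-MS/MS and on a 15% gel. In the chapter, call them mixed core histones and an H1-rich fraction, giving doses in mg/L, supplier and lot.

A higher plateau is consistent with thicker fibers, but histone-induced fibrinogen aggregation also scatters light. The arginine-rich fraction can either thicken or thin fibers, for unclear reasons, so you need to measure what yours does. Similar responses could reflect a shared charge effect or saturation at 50 mg/L, and I wouldn't read anything into 40% versus 35%.

Next, I'd compare recombinant H3 and H1 at about 0.3, 1, 3 and 10 µM, adding H4, H2A and H2B if you can. Match by molarity, since H1 is larger, and keep salt and calcium constant. Include histone plus fibrinogen without thrombin to detect aggregation, and protamine or polylysine to test whether charge alone does it. Measure half-lysis from each curve's own peak, remembering that thicker fibers alone usually lyse faster as a network, so the delay may have a separate cause.

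Then measure fiber diameters by scanning electron microscopy at one dose, using three independent clots per condition, including both fractions and a histone-free control. If that isn't available, turbidity scans from 500 to 800 nm give a model-based estimate, though they can't establish thickening alone. Your existing runs stand as evidence that both fractions raise turbidity and delay lysis.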